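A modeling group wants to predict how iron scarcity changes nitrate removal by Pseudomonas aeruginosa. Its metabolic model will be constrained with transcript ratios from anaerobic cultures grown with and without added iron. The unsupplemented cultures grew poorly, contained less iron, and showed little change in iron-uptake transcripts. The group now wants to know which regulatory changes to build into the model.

A transcript rises only if a cell both senses a shortage and can act on it. Nitrate respiration needs abundant iron, so omission may remove the capacity to act. That explanation is unproven, but poor growth and low iron clearly can accompany almost no induction. The present ratios may therefore describe arrest, and harsher depletion is unlikely to help.

It follows that iron should be difficult to get but still obtainable. Adding the Fe(II)-binding protein calprotectin to replete medium appears to achieve this, permitting growth while raising PrrF and pvdS by tens of times or more.

1. Since only access should differ, give both arms defined medium with 10 mM nitrate, 5 µM Fe(II), 6 µM zinc, 0.3 µM manganese, and 0.1 µM each of copper and nickel. Tight binding also requires 1 mM calcium.
2. Exchange calprotectin into 20 mM Tris, 100 mM NaCl, pH 8.0. Heterodimer molarity equals A280/18,450 for a 1 cm path. Add 10 µM to one arm and equal buffer to the other.
3. Since cells must begin healthy, inoculate from a metal-replete preculture at OD600 0.05.
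4. Incubate in stoppered, acid-washed, oxygen-purged glass for about 8 hours at 37°C. Confirm anaerobiosis by elevated nirS or hemN against aerobic cultures.
5. Require continued growth plus induction of PrrF, feoB, and phuR. Total iron, pvdA, pyoverdine, and antR can all mislead here.
6. Since the protein also binds zinc, manganese, and nickel, track znuA and mntH2, and avoid modeling every change as an iron effect.

Support comes mainly from one strain and medium, and findings elsewhere are mixed. Check it by testing 0, 10, and 20 µM, keeping the lowest dose that induces PrrF as viable counts increase. Constrain the model with ratios from that condition.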